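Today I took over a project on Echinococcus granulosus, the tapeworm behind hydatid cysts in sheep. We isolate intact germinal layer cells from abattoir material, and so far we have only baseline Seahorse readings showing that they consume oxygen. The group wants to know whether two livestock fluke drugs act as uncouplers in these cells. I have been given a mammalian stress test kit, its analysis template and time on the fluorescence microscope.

The template treats whatever survives rotenone plus antimycin A as non-mitochondrial. Yet intact germinal layer cells of the related E. multilocularis can show no response to that pair while FCCP still stimulates and depolarizes them. Subtraction then leaves nearly zero and makes ratios unstable. This rests on one laboratory's observation, with no known cause, so I cannot assume my species behaves likewise.

My first job is therefore a pilot comparing the inhibitors with vehicle, with mammalian cells as a check on the stocks. A clear lower plateau means I keep the usual correction. An unchanged trace means I omit both injection and subtraction, and record the mitochondrial share as unknown. Nor could I then require the inhibitors to abolish a drug's effect.

For that second outcome, I will borrow the E. multilocularis conditions as starting points.

1. I will attach about 100 µg of protein's worth of cells per adhesive-coated well, in Seahorse DMEM containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.
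2. I will titrate FCCP over 0.05–1.6 µM, looking for a peak around 0.4–0.5 µM. Each drug gets its own titration, since it may need several times more.
3. After baseline, I will inject oligomycin to 1.5 µM, followed by drug, FCCP or matched DMSO in separate wells.
4. From the rates bracketing that last injection, I will calculate (after − before) / before, making sure the denominator stands well clear of cell-free background.
5. I will run at least three independent experiments with both controls on every plate, and report concentrations with the responses.

For confirmation, I will treat cells for one hour, starting at 10 µM drug, alongside FCCP and DMSO. After 30 minutes in 0.1 µM TMRE and a wash, I will image about 30 aggregates per condition and divide each one's integrated fluorescence by its area. Dimmer aggregates together with faster oxygen consumption would support uncoupling.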